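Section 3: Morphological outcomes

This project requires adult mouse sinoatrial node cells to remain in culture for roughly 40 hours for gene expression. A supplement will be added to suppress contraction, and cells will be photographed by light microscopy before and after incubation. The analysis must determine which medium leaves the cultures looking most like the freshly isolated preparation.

Two outcomes will be reported from randomly placed wide fields: length along the midline, and elongated cells as a percentage of all cells, rounded or otherwise. Handpicking would flatter 10 mM BDM, which leaves occasional pristine cells amid the same shortening and rounding expected without an uncoupler.

We anticipate adopting 20 µM (S)-nitro-blebbistatin because it protects both outcomes. Blebbistatin at about 6.5 µM protects length but allows a modest spindle loss. Experience elsewhere is inconsistent, so each isolation will be split across all four conditions to verify this ranking.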